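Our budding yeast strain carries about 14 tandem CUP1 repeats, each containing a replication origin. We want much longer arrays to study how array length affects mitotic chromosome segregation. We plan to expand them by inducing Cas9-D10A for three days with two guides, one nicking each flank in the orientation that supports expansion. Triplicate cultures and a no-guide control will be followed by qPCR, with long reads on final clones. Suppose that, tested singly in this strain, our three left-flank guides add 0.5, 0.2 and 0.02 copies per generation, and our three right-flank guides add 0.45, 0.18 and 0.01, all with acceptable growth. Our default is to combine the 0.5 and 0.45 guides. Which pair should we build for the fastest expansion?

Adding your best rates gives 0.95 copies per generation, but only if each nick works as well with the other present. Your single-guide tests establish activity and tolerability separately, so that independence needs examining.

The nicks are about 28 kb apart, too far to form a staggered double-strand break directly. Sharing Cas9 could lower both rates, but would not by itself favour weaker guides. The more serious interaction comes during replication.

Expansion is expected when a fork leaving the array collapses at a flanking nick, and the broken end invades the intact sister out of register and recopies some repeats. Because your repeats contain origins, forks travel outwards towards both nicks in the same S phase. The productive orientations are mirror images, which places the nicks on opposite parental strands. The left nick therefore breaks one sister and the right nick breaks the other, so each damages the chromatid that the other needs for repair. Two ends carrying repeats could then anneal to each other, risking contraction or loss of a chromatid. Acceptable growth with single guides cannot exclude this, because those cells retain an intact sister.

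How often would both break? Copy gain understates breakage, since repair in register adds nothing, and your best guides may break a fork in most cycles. So your two best guides could often collide, and a less active partner should reduce the overlap. What I need to know is whether weakening one side costs you the speed that the solo numbers imply.

No calculation from those six rates can settle that, since none involves two nicks. It has been found experimentally that mismatched guides often do better together than their rates added up, by around twofold or more for a strong guide with a moderate one. Even a guide that barely works alone can boost a strong partner. Two strong guides tend to deliver less than their sum, and sometimes nothing. Few combinations underlie this pattern, and damage to both sisters remains only a suggested cause of the poor results.

For your strain, I would therefore combine the 0.5 left guide with the 0.18 right guide. The 0.01 guide might also help, but a moderate partner is the better bet for absolute gain. Because results vary with the particular pair, include your default in the first three-day induction and compare copies gained per generation by qPCR. That will reveal whether the expected advantage holds before you pick clones for long reads.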